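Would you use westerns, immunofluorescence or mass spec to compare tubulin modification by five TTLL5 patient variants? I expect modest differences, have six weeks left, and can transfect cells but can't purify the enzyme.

I'd use quantitative fluorescent westerns, because modest differences need replication and you can fit all five variants and their controls on one gel. The main difficulty will be separating enzyme activity from differences in expression.

- Transfect HEK293T cells with identically tagged wild type, the five variants, a catalytically dead mutant and empty vector, starting at about 1 µg per well of a six-well plate.
- Spend the first week or two titrating DNA and lysate. Choose conditions where wild-type signal is still rising with expression, since heavy overexpression can hide a partial defect. Harvest at about 24 h, directly into sample buffer.
- Probe with GT335, which detects the branch points that TTLL5 initiates, plus rabbit anti-α-tubulin in the second channel. Detect the tag on the upper part of the membrane.
- Include three or four wild-type DNA doses in each experiment and plot GT335/tubulin against tag signal. A variant below that curve is less active, while one on the curve with little protein may be unstable.
- Run four to six independent transfections over weeks three to five, and analyse log ratios with experiment as a blocking factor. That leaves a week for repeats.

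Immunofluorescence is better if transfection is low or patchy, or you suspect mislocalisation, because you can compare individual cells at matched expression. It needs fixed imaging settings and automated analysis, with each transfection counted as one replicate. Fix spare coverslips as you go so that this fallback is ready.

I'd only choose mass spec if you need modification sites or chain lengths and have a facility already analysing tubulin tails, as method development could consume your six weeks.

In the pilot, mix wild-type and empty-vector lysates to give 100%, 75% and 50% of the wild-type sample. Whether you can reliably distinguish those tells you how small a defect you could detect, and how much weight to give a variant that looks normal.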